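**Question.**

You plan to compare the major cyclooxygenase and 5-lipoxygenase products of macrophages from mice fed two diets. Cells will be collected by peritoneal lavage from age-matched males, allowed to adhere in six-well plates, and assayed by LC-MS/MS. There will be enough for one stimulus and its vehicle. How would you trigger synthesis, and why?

**Model answer.** Relying on one customary stimulus can make a capable system look inactive, if that stimulus was established on a more responsive one. Polarised mouse marrow macrophages can suffer this way, yielding substantially less with ionophore A23187 than with *Staphylococcus aureus*-conditioned medium (1% v/v, 3 hours). That finding varies among laboratories and needs checking by those using marrow cultures.

The error requires a move to less responsive cells, and none occurs here. Lavage supplies peritoneal macrophages, in which ionophore is an established, effective trigger. I would give 2.5 µM A23187 for 15 minutes at 37 °C in calcium-containing buffer, collect into cold methanol with deuterated standards, and compare protein-normalised amounts between diets.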